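In budding yeast, tagged and untagged versions of the same phosphosite allele can give opposite genetic interactions. The example is net1-6cdk, which blocks early anaphase release of Cdc14 (FEAR). Untagged, in the W303 background, it suppresses the temperature sensitivity of the mitotic exit network (MEN) mutants tem1-3, cdc15-2, dbf2-2 and mob1-77. With a C-terminal TEV-9Myc tag it worsens cdc15-2 and dbf2-2, though this is only briefly reported. Crossing an existing tagged strain therefore risks crediting the substitutions with an effect that isn't theirs.

The tag is a possible explanation, either alone or together with the substitutions. The rival is a hidden genetic difference between the strains. Whether other tags, genes or backgrounds show such a reversal isn't established, so check whenever an interaction rests on a tagged allele.

Build an allele with only the intended substitutions, in the same background as your other mutants. One workable way is to transfer them to the native locus by delitto perfetto, a scarless replacement method, and confirm by sequencing. Check that the rebuilt allele still blocks FEAR. In synchronized cells at 25°C, spindles begin elongating before Cdc14 leaves the nucleolus, and release comes about 10–12 minutes later than in wild type. Tagged versions also block FEAR, so this check doesn't show that a tag is harmless in crosses.

Cross the allele to each heat-sensitive MEN mutant. Growing cultures at 23°C and spotting tenfold dilutions works. Put double mutants beside single mutants, at temperatures that would reveal either enhancement or suppression. W303 carries a dominant suppressor of mob1-77, which can enter from either parent and mimic suppression by your allele. Backcrossing the non-suppressing allele into your strains at least five times is a workable way to remove it.

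If you have a tagged version, spot its double mutants on the same plates, in the same background. If the two versions agree, the tag isn't deciding that interaction. If they differ, add a tagged wild type and independent isolates to separate the possible causes.

Use the FEAR mutants slk19Δ and spo12Δ as controls for enhancement, but not as substitutes for the phosphosite allele. They worsen cdc15-2, dbf2-2 and cdc14-1, and are lethal with lte1Δ or tem1-3. Untagged net1-6cdk neither worsens nor suppresses cdc14-1, and is viable with lte1Δ. Any of these mutations may have effects beyond FEAR.

Before concluding that phosphosite substitutions enhance or suppress another mutation, test them untagged, and base your conclusion on that allele.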